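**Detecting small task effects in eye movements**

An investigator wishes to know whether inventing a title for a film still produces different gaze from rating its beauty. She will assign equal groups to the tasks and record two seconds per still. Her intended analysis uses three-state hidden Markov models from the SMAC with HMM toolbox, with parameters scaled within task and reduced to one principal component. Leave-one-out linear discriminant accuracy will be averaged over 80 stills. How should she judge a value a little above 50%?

The same gaze recording yields different fitted models under different random seeds. For two-second film-still recordings processed this way, mean accuracy moves by a few percentage points even across many images, and weak classification gains or loses significance. An ordinary permutation test overlooks this because it rearranges labels while leaving the models untouched.

The investigator should first pool the tasks for scaling and estimate scaling, component and classifier within training folds. This closes a label leak, although how far it narrows the swings remains uncertain.

She should then choose ten seeds in advance, refit everything under each, and compare each cross-validated accuracy with the same 2,000 shuffles of participants' labels. Shuffled accuracy well above 50% calls for inspecting preprocessing, trimming features and rerunning.

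Her report should give every seed's mean accuracy, shuffled accuracy and p value, together with the median across stills and its own shuffle test. Matching verdicts, with little spread relative to the margin over chance, let her proceed. With mixed verdicts, she should inspect stills far below chance and present the task effect as fragile.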